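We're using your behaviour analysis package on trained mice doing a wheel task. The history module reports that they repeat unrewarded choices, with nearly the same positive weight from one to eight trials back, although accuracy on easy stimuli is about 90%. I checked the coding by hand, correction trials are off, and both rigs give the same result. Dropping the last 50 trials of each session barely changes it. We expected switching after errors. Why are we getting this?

The likeliest cause is episodes of disengagement, when a mouse ignores the stimulus and keeps choosing one side. These supply many of a good performer's errors, so pooled weights can show repetition even if engaged mice switch. True trial-to-trial effects usually decay with lag, and trimming misses mid-session episodes.

1. Plot repetition against the number of consecutive errors. A rise suggests disengagement.
2. Fit a GLM-HMM with stimulus and bias inputs, comparing one to four states on held-out sessions. Engaged states have steep psychometric curves.
3. Assign trials at a posterior above about 0.8 and refit engaged and disengaged trials separately, keeping the original lags. Report both alongside the pooled weights.
4. Run simulated mice with biased states or drift but no history effects through the same analysis, since removing repetitive runs or fitting flexible intercepts can create spurious switching.

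Slow bias drift is the next suspect. Similar positive weights on future choices point to either kind of bias. Session intercepts or PsyTrack handle drift but can miss abrupt episodes. Also check whether your stimuli come in side blocks. Switching isn't guaranteed, and repetition surviving these checks may be real.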